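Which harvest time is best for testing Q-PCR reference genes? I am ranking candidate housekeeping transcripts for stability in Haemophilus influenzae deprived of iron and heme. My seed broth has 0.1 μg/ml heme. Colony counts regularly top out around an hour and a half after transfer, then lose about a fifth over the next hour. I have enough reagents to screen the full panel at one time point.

The natural choice is peak counts, but RNA may already be erratic then, making good reference genes look unstable. Your small decline puts earlier harvests in doubt too. Fix the seed first by testing several heme levels, including 2 μg/ml. Count half-hourly until well past harvest, and compare total RNA and transcript yields across independent cultures, since the onset of failure is uncertain. Screen your panel using the lowest level that sustains viability, gives reproducible RNA and preserves hitA, tbp1 and hxuC induction that reverses when iron and heme return.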